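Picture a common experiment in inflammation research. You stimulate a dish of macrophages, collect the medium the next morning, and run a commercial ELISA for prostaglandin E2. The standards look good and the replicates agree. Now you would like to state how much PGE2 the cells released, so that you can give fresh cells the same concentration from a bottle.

That number may be too high. Activated macrophages release several cyclooxygenase products, and the antibody probably counts some of them as PGE2. Trust the kit to tell you whether overall prostaglandin output rose or fell. For a dose, use liquid chromatography with tandem mass spectrometry. Add deuterated PGE2 before extraction, separate PGE2 from PGD2 on the column, and read the ratio of natural to labeled PGE2 against a standard curve. Not every laboratory finds a discrepancy, so measure split samples both ways and see whether yours does.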